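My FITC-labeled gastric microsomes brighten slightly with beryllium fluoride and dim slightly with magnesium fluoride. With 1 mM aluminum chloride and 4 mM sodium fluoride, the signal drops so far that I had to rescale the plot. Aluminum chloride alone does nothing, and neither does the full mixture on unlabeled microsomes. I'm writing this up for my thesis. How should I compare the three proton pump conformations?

Take the aluminum trace out of the comparison, and characterize that state by structural work or radiolabeled antagonist binding. Aluminum fluoride can darken FITC nonspecifically, so the drop cannot establish a conformation. Your controls could not catch this, because each omitted either the complex or the fluorophore.

Instead, generate genuine E2P with 5 mM MgCl₂ plus 5 mM phosphate, without potassium. Judge the beryllium and magnesium fluoride responses against it as signed percentages of baseline, corrected for dilution and drift. Expect beryllium to follow E2P upward and magnesium to go the opposite way.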